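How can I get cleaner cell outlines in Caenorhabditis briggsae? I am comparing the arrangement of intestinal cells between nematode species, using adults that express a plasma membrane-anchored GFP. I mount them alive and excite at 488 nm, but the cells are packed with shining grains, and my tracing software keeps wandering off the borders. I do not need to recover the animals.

Try scalding them. The grains are probably autofluorescent granules, and smoothing will blur your borders too. In C. elegans, brief 95°C fixation almost erases that glow while membrane-anchored GFP generally persists. Add roughly 1 ml of 95°C water to rinsed, unanesthetized worms, wait the shortest effective time (test seconds to a minute), and cool promptly. I cannot vouch for C. briggsae, so compare heated and living worms, tagged and untagged, without changing settings. Expect a rounded lumen, and don't rely on heated cytosolic, peripheral membrane, mitochondrial or nuclear interior labels.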